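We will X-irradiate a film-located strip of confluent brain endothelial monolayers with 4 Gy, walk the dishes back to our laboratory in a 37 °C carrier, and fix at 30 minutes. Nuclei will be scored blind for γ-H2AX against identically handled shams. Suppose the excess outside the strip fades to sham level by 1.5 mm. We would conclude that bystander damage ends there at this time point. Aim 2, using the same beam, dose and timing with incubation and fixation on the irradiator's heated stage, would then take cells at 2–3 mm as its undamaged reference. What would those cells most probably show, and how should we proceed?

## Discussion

With the same beam, dose and timing, the obvious prediction is that cells at 2 to 3 mm will look like shams. Scatter and penumbra should be much the same in both experiments, provided the stage adds little backscatter, and film locates the edge. Blind scoring and matched shams cover observer bias and handling stress, while the warm carrier makes cooling unimportant.

What could make those cells positive in Aim 2? The remaining difference is the walk. Carrying a dish sloshes its medium, so anything released by a narrow strip gets diluted into the whole volume, possibly below its effective concentration. Shams cannot reveal this because they have no source to dilute. The 1.5 mm boundary might then describe only scatter, contact signalling and whatever soluble signal survives mixing.

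On the stage, a local concentration gradient could persist. Would it reach far enough? A small molecule such as hydrogen peroxide diffuses at roughly 0.001 to 0.002 square millimetres per second, giving a characteristic spread of about 2 to 3 mm in 30 minutes. That lands directly on the proposed reference. Proteins would travel less far, and cellular consumption would shorten peroxide's range, but gentle convection over a heated surface could extend either. So I cannot assume the boundary transfers to undisturbed dishes.

My expectation, held with moderate confidence because the mediator is unknown, is that those cells will show a modest γ-H2AX excess over sham. Using them as the baseline would then subtract away part of the bystander effect. I would restrict the 1.5 mm conclusion to transported dishes and use separate shams incubated and fixed on the stage as Aim 2's undamaged reference. In the first stage run, I would map γ-H2AX well beyond 3 mm before calling any region unaffected.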